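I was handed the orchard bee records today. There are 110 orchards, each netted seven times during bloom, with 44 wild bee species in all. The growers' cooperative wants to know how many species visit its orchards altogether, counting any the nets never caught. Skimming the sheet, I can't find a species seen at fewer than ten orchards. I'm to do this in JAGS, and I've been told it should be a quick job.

I'll use an augmented occupancy model with Beta(0.001, 1) on inclusion. But having no rarities suggests we caught nearly everything, and that is when the inclusion indicators crawl. I shouldn't be surprised by richness R-hat beyond 1.5, even infinite, or trust extra iterations to rescue it. Patchy records would probably mix better while giving me a vague, often overblown number. I'll scatter the initial indicators, plot each chain's total, and check the hyperparameters by themselves. If the chains cling to 44, I'll state that rather than present the narrow interval as certainty.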